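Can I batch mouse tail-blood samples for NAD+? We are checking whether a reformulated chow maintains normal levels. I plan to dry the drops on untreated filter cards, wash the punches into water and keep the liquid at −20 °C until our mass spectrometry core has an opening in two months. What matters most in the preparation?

Mix two volumes of acetonitrile into each fresh eluate before you freeze it, giving about 67%. Collecting on guanidinium-coated cards is another way to protect it.

While dry spots lose NAD+, their water extracts can gain it in the freezer, roughly doubling, probably because blood enzymes remain active. A reassuring result could then come from a depleted mouse, and adding solvent afterwards will not reverse the gain.

That rough size applies to human blood and is uncertain in mice, so check that your stored aliquots read within 85–115% of their fresh values.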